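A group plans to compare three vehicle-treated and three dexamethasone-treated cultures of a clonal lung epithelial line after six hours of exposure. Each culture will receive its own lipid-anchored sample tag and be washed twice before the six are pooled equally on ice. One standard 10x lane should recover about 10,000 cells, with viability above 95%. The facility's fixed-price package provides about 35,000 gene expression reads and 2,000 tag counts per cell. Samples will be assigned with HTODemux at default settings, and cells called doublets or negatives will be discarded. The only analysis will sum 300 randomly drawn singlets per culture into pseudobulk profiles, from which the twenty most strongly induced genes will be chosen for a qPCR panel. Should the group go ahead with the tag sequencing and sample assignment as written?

We need only 300 correctly assigned cells per culture, so let's see where we could lose them. An equal pool gives 10,000 / 6, or about 1,670 cells each. Even if we discarded 30% as doublets or negatives, we would keep 1,670 × 0.7, or about 1,170.

Could the tags end up on the wrong cells? Lipid anchors can move between membranes, and free tag or debris can enter droplets. But two washes remove most free tag, ice slows exchange, and viability above 95% limits debris. With 2,000 counts per cell, we should see the true tag well above that background.

Dexamethasone could also travel into the pool and reach the vehicle cells. However, we have washed most of it away, and cells on ice cannot mount a transcriptional response resembling six hours of treatment.

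Next, HTODemux needs a negative population from which to estimate each tag's background. With six equal samples, about five-sixths of the cells supply it. Its default threshold may call some good singlets doublets, but we have cells to spare.

Would discarding cells bias the comparison? That would matter in a tissue whose cell types label unevenly. Here we have one clonal line, and although treatment might shift labelling slightly, each tag gets its own threshold. Undetected doublets from the same culture simply add RNA to the correct pseudobulk.

Finally, a few misassigned cells or some ambient RNA could carry induced transcripts into the vehicle profiles. That could compress the largest fold changes and shuffle neighbouring ranks, but strongly induced genes would still stand out. Each profile holds about 300 × 35,000 = 10.5 million reads before duplicates are collapsed, which is ample for finding large effects in triplicate.

So yes, we should go ahead as written. We can be highly confident of getting well over 300 singlets per culture, assigned accurately enough to choose the panel.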